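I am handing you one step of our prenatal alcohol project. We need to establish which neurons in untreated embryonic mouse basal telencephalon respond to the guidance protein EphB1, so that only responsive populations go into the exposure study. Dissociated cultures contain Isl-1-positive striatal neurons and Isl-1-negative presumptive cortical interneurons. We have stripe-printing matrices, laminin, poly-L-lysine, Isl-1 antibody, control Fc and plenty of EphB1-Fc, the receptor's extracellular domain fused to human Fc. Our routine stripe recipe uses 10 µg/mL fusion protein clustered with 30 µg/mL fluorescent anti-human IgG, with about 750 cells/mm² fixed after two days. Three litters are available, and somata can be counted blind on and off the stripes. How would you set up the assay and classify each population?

The assay will decide which populations are discarded, so a false negative is the costly error. EphB1-Fc acts here as a ligand for neuronal ephrin-Bs, and the question is whether soma position after two days captures that reverse signalling.

Adhesion to Fc, antibody or printed edges could create a false preference, but clustered control Fc stripes account for that. Mixed cultures are manageable because Isl-1 staining separates the populations. The routine density should leave most somata individually countable, so it needs no change.

Dose is less secure. A recipe that works for other fusion proteins need not present enough EphB1 to trigger reverse signalling, and fluorescent stripes demonstrate only that the antibody was deposited. An even distribution at 10 µg/mL could therefore be a threshold effect. Protein is plentiful, making a higher concentration cheap to include.

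The readout has a further gap. Repulsion moves somata off stripes, but a signal that halts migration may leave them roughly where they settled. Arrest might trap cells on stripes, yet only if enough of them travel there. From recalled knowledge of this system, rather than the supplied facts, EphB1 repels cortical interneurons while acting as a stop signal for Isl-1-positive striatal neurons. Stripe counts alone could thus reject a responsive population.

The recommended setup is to print EphB1-Fc at both 10 and 50 µg/mL, keeping the antibody ratio constant, with matched Fc controls on laminin and poly-L-lysine. The higher dose is a judgement, not a known threshold. Split each litter across all conditions, fix at two days and count blind, comparing each population with its Fc control and treating litters as the replicates. Before fixation, image marked fields repeatedly over several hours, then match the tracked cells to Isl-1 staining to measure movement on and off stripes.

A population counts as responsive if it consistently shows either redistribution or EphB1-specific slowing. Repulsion of Isl-1-negative cells is likely, and arrest of Isl-1-positive cells is expected with moderate confidence. Exclusion requires both readouts to be negative at the higher dose.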